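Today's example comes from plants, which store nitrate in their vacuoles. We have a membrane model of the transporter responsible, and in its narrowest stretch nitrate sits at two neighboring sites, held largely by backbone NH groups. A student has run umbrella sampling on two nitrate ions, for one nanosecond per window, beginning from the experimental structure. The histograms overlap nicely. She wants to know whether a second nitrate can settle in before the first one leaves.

Those histograms tell us about ion positions only. Consider a residue that offers its NH to nitrate while its side chain faces elsewhere. Turning that side chain can shift the backbone and change the site. If it turns only occasionally, every window holds an accidental mixture of rotamers, and a stable state can vanish from the map. The experimental starting structure won't protect her, since the preferred rotamer can change as ions arrive.

First, she plots side-chain torsions, window by window, for every lining residue, including those that contribute only backbone. She looks for rare flips or shifts with occupancy. A torsion that flips many times per window needs no restraint.

Second, and this matters most, she makes a separate map for each rotamer of the flagged residue. All windows of a map get the same dihedral restraint, just strong enough to prevent flipping. She biases each ion separately, at 0.5 Å spacing and 20 kcal/mol/Å², and runs WHAM on each set alone.

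Third, she fixes the occupancy and scans the torsion, with the sites empty, each filled alone, and both filled. Windows every 10° at 20 kcal/mol/rad² are a starting point, stiffened if barriers go unsampled. Scans begun from different rotamers must match, or they haven't converged.

Fourth, she labels each map by rotamer, because their zeros are unrelated. For an equilibrium map, she can bias the torsion as a third coordinate or use

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

Here pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed. Both routes are standard, though she must validate them here.

Finally, she checks reciprocity: if a rotamer stabilizes two nitrates, two nitrates should favor that rotamer. The evidence for this effect comes mainly from simulations of one bacterial protein, so her own trajectories must identify the torsion.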